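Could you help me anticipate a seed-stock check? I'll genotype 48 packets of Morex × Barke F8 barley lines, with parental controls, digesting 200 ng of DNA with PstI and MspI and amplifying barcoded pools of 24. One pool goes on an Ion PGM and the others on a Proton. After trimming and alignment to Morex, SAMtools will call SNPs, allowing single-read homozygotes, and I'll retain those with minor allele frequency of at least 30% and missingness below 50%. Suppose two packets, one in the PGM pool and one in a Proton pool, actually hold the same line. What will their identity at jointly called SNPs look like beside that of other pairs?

I'll follow the DNA through, looking for anything that changes an allele. PstI is methylation-sensitive, so differences between samples, like extraction carryover that impairs digestion, alter which fragments I recover. Ligation, PCR, bead cleanup and emulsion amplification add their own preferences. These mostly create missing calls, which drop out when I compare jointly called sites. In an inbred line, either chromosome copy nearly always gives the same answer.

The chips and flow chemistry could do more, since both instruments misread homopolymers and their errors may differ. Those errors are mainly indels, although misalignment turns some into false SNPs. A 30% minor allele threshold removes sporadic errors, and the parents help expose recurrent ones. With two equal pools, a platform-specific artefact could pass that filter, but such sites would have to rival thousands of real segregating SNPs to obscure a match. That is unlikely.

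Finally, single-read calls let a miscalled base, stray barcode or residual heterozygote become a false homozygote. F8 heterozygosity is only about 0.8%, and I would roughly allow another 1% error per call. Together these cost a few percentage points, against a gap of about fifty.

I expect the duplicate packets to show roughly 97–99% identity, standing well clear of other pairs. Distinct lines should centre near 50%, mostly between 35% and 65%, because they inherit long parental blocks. The cross-platform pair may share fewer called sites and fall slightly short of perfect agreement, but it should be unmistakably the same line.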